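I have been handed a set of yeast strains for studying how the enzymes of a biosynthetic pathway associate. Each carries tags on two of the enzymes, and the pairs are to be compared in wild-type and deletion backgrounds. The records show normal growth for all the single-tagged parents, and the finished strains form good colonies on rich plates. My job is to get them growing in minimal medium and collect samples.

What do I actually know about the finished strains? Rich plates supply the pathway's product, and the parents only tell me about one tag at a time. Arg2 and Arg5,6 each tolerate a C-terminal tag, yet together the tags can make yeast require arginine.

I can't settle this from known contacts either. Arg5,6 is cleaved, so its tag should miss the kinase that binds Arg2, and the pair still fails. Nor can I carry a verdict between genotypes. Without SAM5, that requirement can disappear, while tags on Arg7 and Arg5,6 can create one. Above all, then, I need to see each actual combination grow without the product.

1. For every background, I will gather the untagged strain, both singles and the double.
2. I will wash the cells and spot tenfold dilutions, beginning near OD 0.5, on rich medium, minimal medium, and minimal medium plus product, which for arginine means 1 mM.
3. I will look for a double that alone fails on minimal medium. Rescue by the product places the defect in that pathway. If only a full amino acid mixture helps, I will omit each in turn, then check that the required ones suffice together.
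4. Before growing large cultures, I will calculate doublings in liquid minimal medium as log2(final OD / starting OD). One or two could come from stores, so I will redilute and see whether growth continues.
5. I will confirm any defect in independent isolates, or check that it follows both tags through a cross.
6. For a failing pair, I will use separate single-tagged strains, or move or change a tag and start again. A supplement leaves the defect in place, and arginine also represses and inhibits its own synthesis.

Many doubles work normally. The arginine example rests on plate growth in one prototrophic background, and a weakened assembly is only the inferred cause, so my own cultures must decide.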